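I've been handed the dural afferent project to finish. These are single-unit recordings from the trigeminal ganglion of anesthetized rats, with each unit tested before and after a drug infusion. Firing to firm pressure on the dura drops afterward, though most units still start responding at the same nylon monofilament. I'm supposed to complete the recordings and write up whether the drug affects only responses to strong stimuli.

Can I trust "same filament"? Pairing doesn't undo rounding. If adjacent filaments differ twofold, a unit's threshold could climb by half and keep its score, and that climb could itself cost spikes.

For the remaining units, I need a feedback-controlled probe delivering a continuous ramp scaled to dura, with the same spot, tip and rate before and after infusion. I'll take the force at the first evoked spike and estimate the after-to-before ratio. I'll write "threshold spared" only if its confidence interval rules out a meaningful rise. The existing units leave that question open.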